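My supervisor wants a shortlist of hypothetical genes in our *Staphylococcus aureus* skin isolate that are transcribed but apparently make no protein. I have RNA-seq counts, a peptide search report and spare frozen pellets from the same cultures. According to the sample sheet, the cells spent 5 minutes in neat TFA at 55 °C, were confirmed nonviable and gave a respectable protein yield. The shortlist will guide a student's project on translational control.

The usual approach is to subtract detected proteins from expressed transcripts, but that would count every preparation loss as biology. This acid protocol can miss something like two in three of the *S. aureus* peptides accessible by bead-beating. Nothing on the sample sheet excludes that, since viability and bulk yield do not measure depth.

So the spare pellets come first. I will divide material from one culture six ways, repeating the acid method on three portions. The rest get hot 2% SDS, then 0.1 mm silica beads for 3 × 45 seconds at 6.5 m/s with 90-second rests, followed by SP3 cleanup and digestion. Peptide loads and acquisition must match, and match-between-runs must be disabled or it could fill the very gaps I am looking for.

I will tally fully cleaved peptides and two-peptide proteins, and check replicate scatter. The expected deficit rests on limited evidence, so our isolate may differ. If beads go clearly deeper, I will redo the proteomes that way before shortlisting. Even then, I will label candidates "not detected", because that does not prove they are untranslated.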